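When two quantities feed one score, a difference in either can be read as a difference in the other. Yeast geneticists, for example, often judge how long a cell holds off division by the volume it gains beforehand. But gain depends on growth rate as well as time. A slow-growing mutant gains little during a normal wait, and so seems to have lost a brake on division.

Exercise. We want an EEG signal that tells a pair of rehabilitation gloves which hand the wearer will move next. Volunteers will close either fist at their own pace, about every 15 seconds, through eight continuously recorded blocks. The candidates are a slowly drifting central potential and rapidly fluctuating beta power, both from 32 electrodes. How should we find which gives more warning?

Solution. The candidates change at different speeds, and speed can leak into a measure of timing. The tempting measure is how long before movement the hand becomes decodable. As volume gain mixes waiting with growth rate, this mixes foresight with relaxation time, or how long a signal remembers its state. It could favour the drifting potential and give us gloves that fire falsely.

Models show that movement-aligned accuracy can climb over a long period even when the signal forecasts nothing, because alignment omits every occasion when the same state led nowhere. In yeast, one can time the wait directly. Here no decision is visible to time, so change the sampling.

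Take past-only windows on a regular clock. Label each left, right or nothing over several horizons, keeping natural frequencies. Rank the signals by how much they reduce held-out log loss relative to a signal-free model, scoring hand and timing separately. Judge any aligned curve against simulated data with matching dynamics and randomly gated movements, a baseline that label permutation cannot give.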